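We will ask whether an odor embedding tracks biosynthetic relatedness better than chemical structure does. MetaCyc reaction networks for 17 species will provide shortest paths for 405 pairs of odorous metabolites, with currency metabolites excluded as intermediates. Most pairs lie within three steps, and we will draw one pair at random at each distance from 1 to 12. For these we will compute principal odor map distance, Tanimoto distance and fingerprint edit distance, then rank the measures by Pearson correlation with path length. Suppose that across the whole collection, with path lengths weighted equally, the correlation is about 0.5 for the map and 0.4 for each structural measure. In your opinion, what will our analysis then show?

The precision of a Pearson correlation depends on how many points enter it. Although the collection holds 405 pairs, drawing one at each path length leaves only 12. Pairs separated by the same number of reactions can differ greatly in both smell and structure, so one or two unusual pairs can move the result a long way.

Could the luck of the draw decide the ranking? With 12 points and true correlations of 0.4 to 0.5, each estimate has a standard error of roughly 0.2 to 0.25. Using the same pairs for all three measures cancels some noise, but unless odor and structural distances track each other very closely, the uncertainty in their difference will still be about twice the real gap of 0.1 or more.

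Your analysis will therefore give a largely accidental ranking. As a rough estimate, the map will come first about half the time, sometimes by an impressive but exaggerated margin. Otherwise Tanimoto or edit distance will win, and another random seed could easily reverse your conclusion.

I recommend using all 405 pairs, weighted so that each path length contributes equally, or averaging over many repeated draws. Put confidence intervals on the differences between correlations, resampling by metabolite or pathway because pairs share compounds. The scarce long paths will still limit precision, so report how many pairs support each distance.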